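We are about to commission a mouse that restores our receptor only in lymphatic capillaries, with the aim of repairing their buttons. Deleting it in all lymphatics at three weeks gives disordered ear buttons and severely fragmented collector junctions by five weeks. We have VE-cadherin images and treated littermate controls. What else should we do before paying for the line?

Capillaries depend on their collectors, whose disruption can disorder buttons within a fortnight even in cells that retain the gene. Your knockout therefore does not establish a capillary requirement, and the rescue could fail.

First delete the receptor in collectors, confirm capillary sparing with a reporter, and compare buttons with those of treated littermates. This check matters because the existing evidence is qualitative. If buttons still deteriorate, plan to restore collector expression too. To establish an additional local role, use sparse deletion that leaves collectors healthy.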